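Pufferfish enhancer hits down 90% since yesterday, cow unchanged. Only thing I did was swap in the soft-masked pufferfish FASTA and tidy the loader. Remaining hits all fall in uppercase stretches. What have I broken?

Your scan has almost certainly become case-sensitive. Soft-masked bases are lowercase, so they won't match uppercase hexamers, and your tidy-up may have removed the conversion. Cow would be unaffected if its FASTA is all uppercase.

1. Call .upper(), or its equivalent, on each sequence as it loads, before reverse complementing or scanning, and do the same for the hexamers. Rerun, and you should get yesterday's count back.
2. If hits are still missing, check whether the loader strips lowercase letters or converts them to N before that step. Sequence lengths and N counts should match the raw file.
3. If the counts still differ, run the old FASTA through the new loader. Recovering yesterday's number points to the new file, so check its assembly version and sequence names against your annotation. Otherwise, diff the loader against yesterday's version.

A 90% loss is much more than repeat masking should cause in pufferfish exons, so count the lowercase fraction in the regions you scan. If it's near 90%, case may be marking something other than repeats, or the masking is overaggressive. If it's small, the loader may be discarding whole records that contain any lowercase.

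Once it's fixed, add a test that uppercase and mixed-case copies of a sequence give identical hits.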